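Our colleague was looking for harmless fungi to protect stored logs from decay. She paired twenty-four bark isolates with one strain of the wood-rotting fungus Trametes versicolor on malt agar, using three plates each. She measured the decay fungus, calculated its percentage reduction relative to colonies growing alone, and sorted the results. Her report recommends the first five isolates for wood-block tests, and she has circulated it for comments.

The report shows which isolates slow the fungus, but it leaves open which ones kill it. Mycelium can break down after spreading, and a tightly confined colony can recover completely. Killers could thus be anywhere among the nineteen rejects. The essential addition is a transfer to fresh medium, within the following repeat.

1. Use at least two Trametes strains, with three or more plates per pairing. An isolate lethal to one may barely harm another.

2. Grow each strain alone, beside a non-antagonistic isolate, and against itself. An inactive neighbor may take off roughly a quarter of the diameter, and self-pairing nearly half. Those estimates rest on little evidence from a different fungus, so use your own controls as baselines.

3. Before controls touch the rim, compute inhibition as 100 × (C − T)/C, where C is the diameter alone and T the paired diameter. Note any paling, which can signal lysis and may appear late.

4. Transfer an equal plug of Trametes from every plate to fresh agar, including controls and poor inhibitors. Cut from a consistent position, clear of the other fungus.

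5. When control plugs have grown well, compute vitality as 100 × treated regrowth/control regrowth, leaving out the plug itself. Zero points to death, and about 100 to reversible suppression.

6. Confirm that replicates agree and identify what emerged. Flag plugs yielding the bark isolate, whose continued activity could imitate killing.

7. List both scores by strain. Put first the isolates that stop or sharply reduce regrowth of one strain and inhibit the others beyond baseline. Fill spare places with other killers and the best reversible inhibitors. There is no validated weighting.

8. Verify identity and safety, since an aggressive killer may itself be a plant pathogen.

Take both types into the wood-block tests, because agar cannot establish which protects timber better.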